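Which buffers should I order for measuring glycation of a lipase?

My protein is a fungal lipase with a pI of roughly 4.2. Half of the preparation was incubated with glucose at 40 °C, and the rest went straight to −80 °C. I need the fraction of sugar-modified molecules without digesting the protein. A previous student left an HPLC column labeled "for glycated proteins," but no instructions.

Most people would load that column, assuming it is a boronate phase, in 250 mM ammonium acetate, perhaps with magnesium chloride. For a protein as acidic as yours, this risks retaining unmodified lipase and scoring it as glycated. Salt may screen the repulsion that prevents sticking, although that explanation is untested.

Skip the magnesium. Remove glucose by size exclusion, then apply the lipase in 100 mM ammonium acetate at pH 8.6, which can be enough to bind most modified molecules. Release them by including 400 mM sorbitol, increasing it if that yields more peak area. Wash with 100 mM acetic acid and re-equilibrate between injections.

Because this recipe derives from one enzyme, try several acetate levels with both halves of your preparation. You want the smallest bound peak from the −80 °C half that still allows reproducible runs.

For each half, report bound/(bound + unbound) using blank-subtracted areas at 280 nm. Treat that as an apparent fraction, and use intact mass spectrometry to look for escaped adducts and retained unglycated variants.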